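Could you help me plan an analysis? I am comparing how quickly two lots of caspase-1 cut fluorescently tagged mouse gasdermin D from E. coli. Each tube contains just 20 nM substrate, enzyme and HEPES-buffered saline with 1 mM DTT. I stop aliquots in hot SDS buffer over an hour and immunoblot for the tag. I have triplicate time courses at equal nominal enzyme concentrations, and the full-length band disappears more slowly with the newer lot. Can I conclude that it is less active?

Fit a cleavage rate for each lot, using unsaturated exposures. Subtract the background and calculate the uncut fraction in each lane as full-length signal divided by the sum of full-length and tagged fragment signals. Fit each time course to exp(−kt), inspect the residuals, and report the ratio of the two lots' mean k values with its uncertainty. If the curves are not exponential, compare their initial slopes.

Keep the DTT. It becomes a concern when nanomolar gasdermin D must bind stably to a membrane, where 1 mM reductant can leave far fewer assemblies to count. Not every lab finds that, so check with and without DTT if you ever move to bilayers. Your tubes contain no lipid, and your blot detects the fragment regardless of its ability to insert. The DTT is doing its normal job of keeping the caspase's catalytic cysteine reduced.

If k is consistently lower across your replicates, the newer lot is less active under these conditions.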